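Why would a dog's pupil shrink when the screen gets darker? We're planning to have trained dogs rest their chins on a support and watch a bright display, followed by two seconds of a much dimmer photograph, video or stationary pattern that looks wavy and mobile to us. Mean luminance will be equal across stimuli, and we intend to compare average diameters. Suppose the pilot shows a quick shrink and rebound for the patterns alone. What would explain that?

A pupil trace reflects both the change in light level and the content of the new image, so equal luminance doesn't guarantee equal responses. In humans viewing similar displays, pupils briefly constrict to motion illusions while continuing to dilate to photographs and videos. The cause is unsettled. Contrast or fine detail could produce it, and support for perceived motion is slim. Dogs may not share either the timing or the illusion.

Your planned average would blur any such shrink into its rebound, and dropping the first second could miss it. Graph the pilot from stimulus onset and lock in early and late windows for your dogs. Subtract each trial's average over the final half second of fixation. Report a fitted early slope, where negative means constriction, plus late and full-trial means. In people, 400 to 650 ms is a workable slope window.

To investigate the cause, intermix rearranged, non-illusory patterns with the same luminance, contrast and spatial frequency. If those give the same dip, attribute it to image properties. Otherwise, since dogs can't give motion ratings, report a pattern-specific constriction and leave perception undecided.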